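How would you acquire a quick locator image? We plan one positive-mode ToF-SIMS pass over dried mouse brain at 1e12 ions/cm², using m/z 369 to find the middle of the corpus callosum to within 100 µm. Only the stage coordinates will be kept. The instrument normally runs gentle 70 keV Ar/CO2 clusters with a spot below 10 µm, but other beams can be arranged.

Blurring is the common worry with clusters, but your spot is far smaller than your tolerance.

With any low-damage probe at a limited dose, I also ask whether it produces enough ions, since sparing molecules doesn't ensure that many are collected. Ar/CO2 does give less m/z 369 than 40 keV C60, perhaps because it sputters less, and grey matter can come out almost black. That misleads anyone who needs to measure cortex or interpret the contrast.

You are keeping only the position of a white-matter tract. It remains visible with Ar/CO2, and its middle lies in the same place however dim the neighbouring cortex is.

Stay with the Ar/CO2 beam at its routine settings. Take your one pass, display m/z 369.35, find the bright band beneath the cortex, and record its centre.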